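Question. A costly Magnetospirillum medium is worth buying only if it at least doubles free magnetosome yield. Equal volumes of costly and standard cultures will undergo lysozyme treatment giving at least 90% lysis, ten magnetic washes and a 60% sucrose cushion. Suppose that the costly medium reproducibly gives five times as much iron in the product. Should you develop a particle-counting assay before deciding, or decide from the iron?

Model answer. Iron is an aggregate measure standing in for one ingredient, and such measures overstate that ingredient when other material contributes. Here unlysed cells may well remain after washing and the cushion, with magnetite forming only about 25–45% of their iron. At 90% lysis, the calculated overstatement is up to roughly 45%, which can make a poorer extraction win a close comparison.

To change this decision, however, it would have to turn a less than twofold gain into a fivefold one. Assigning the whole error to the costly medium, and none to the standard, still leaves 5/1.45, or about 3.4-fold. That comfortably exceeds the requirement, so decide from the iron and buy the medium.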